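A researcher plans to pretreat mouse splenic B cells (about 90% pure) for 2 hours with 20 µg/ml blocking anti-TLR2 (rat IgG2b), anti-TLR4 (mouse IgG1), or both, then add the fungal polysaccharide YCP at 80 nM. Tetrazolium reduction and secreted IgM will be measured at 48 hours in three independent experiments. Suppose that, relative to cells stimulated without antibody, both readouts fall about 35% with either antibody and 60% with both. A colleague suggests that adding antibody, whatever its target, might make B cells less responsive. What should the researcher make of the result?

I first ask what the treated wells contain that the comparison wells lack: receptor blockade, but also immunoglobulin and its buffer, doubled in the combination. None of that cancels against cells given no antibody, and two independent 35% reductions would give about 58% whatever their cause.

Could immunoglobulin itself do this? B cells carry inhibitory FcγRIIB, but it acts mainly when clustered with the antigen receptor. Soluble IgG at 20 to 40 µg/ml binds it weakly, and these antibodies aren't directed at the antigen receptor. Two different antibodies would each have to remove a third of the response, whereas I'd expect irrelevant IgG to do very little.

The buffer could matter if it contains azide, which could lower both readouts. Blocking antibodies are normally supplied without it, though, so checking the labels should settle that.

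I would read the result as evidence that TLR2 and TLR4 both contribute to the response to this YCP preparation, with general antibody suppression an unlikely explanation. Matched isotype controls, singly and combined at 40 µg/ml total, would confirm this, and I expect them to resemble YCP alone. The remaining 40% could reflect incomplete blockade or another receptor.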